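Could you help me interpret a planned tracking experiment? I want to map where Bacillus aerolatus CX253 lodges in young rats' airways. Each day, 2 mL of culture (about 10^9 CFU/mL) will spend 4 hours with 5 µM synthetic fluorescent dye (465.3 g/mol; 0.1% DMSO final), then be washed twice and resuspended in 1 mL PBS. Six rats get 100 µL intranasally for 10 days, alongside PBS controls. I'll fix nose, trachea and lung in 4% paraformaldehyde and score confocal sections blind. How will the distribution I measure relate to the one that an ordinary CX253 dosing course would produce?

The label starts as 10 nmol of dye, about 4.7 µg, shared among roughly 2 × 10^9 cells. After washing and resuspension, each rat receives nominally 2 × 10^8 CFU, carrying at most 1 nmol of dye.

The first question is whether labelling changes the bacteria enough to redirect them. Exposure to 0.1% DMSO is mild, and 5 µM is an ordinary staining concentration, followed by removal of the excess. Initial deposition depends mainly on instilled volume, breathing and mucus, none of which requires division. A growth defect would matter if multiplication in the airway supplied much of the population, but a large fresh dose every day makes recent arrivals the likely majority. Modest growth inhibition would therefore barely move the map.

Next, the dye could part company with living cells. Two washes should leave little free dye, and any that leaks later would tend to give diffuse staining, distinguishable from bacterial shapes. Division dilutes the label, while phagocytes can retain it after killing the bacteria. These effects limit conclusions about long-term survival, but are unlikely to obscure where repeated doses lodge. Much of each dose will also be cleared and swallowed, just as it would be without the label.

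Finally, fixation and sectioning can wash away loose cells in the lumen, so the sections favour bacteria held in mucus or tissue. This matters for total counts, but much less for locating sites of retention. The PBS controls establish the autofluorescence against which those cells are scored.

The measured distribution should therefore broadly match that of an ordinary course given at the same dose, volume and schedule, with the most recent doses contributing most. A 100 µL instillation in young rats should reach the trachea and lungs as well as the nose. The result is a reasonable map of where CX253 lodges, although fluorescence alone does not establish viable colonisation.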